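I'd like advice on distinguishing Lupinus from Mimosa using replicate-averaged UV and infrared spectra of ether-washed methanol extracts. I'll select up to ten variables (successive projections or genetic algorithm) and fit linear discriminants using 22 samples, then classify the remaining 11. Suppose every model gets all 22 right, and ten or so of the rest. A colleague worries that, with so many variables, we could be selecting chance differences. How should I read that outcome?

You should read that outcome as good evidence that the spectra really distinguish your Lupinus and Mimosa samples, with an accuracy of roughly 90%, though that figure is imprecise.

Your colleague's concern does apply to the training result. With hundreds of spectral variables to choose from and only 22 samples, a search can readily find ten that separate even arbitrary labels. Getting all 22 right therefore tells you little.

The other 11 samples are what settle it. In your plan they play no part in selecting variables or fitting the discriminants, and averaging the replicates means that readings of one sample cannot fall on both sides of the split. Differences that arose by chance in the training set would have no reason to recur in them. With the genera about equally represented, a classifier built on noise should get five or six right, and would reach ten or more only 12 times in 2,048, or about 0.6% of the time. Since all your models do about that well, you are also not picking one lucky performer from many, although their shared test set means they are not independent confirmations.

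The result makes chemical sense too. Methanol extracts contain phenolics, alkaloids and other polar compounds, and these genera belong to quite different branches of the legume family. Differences in their composition can plausibly affect broad regions of both spectra. Neighbouring wavelengths carry much the same information, so the two algorithms may choose different variables and still classify equally well.

Report the held-out counts for each model as your measure of performance. Ten out of 11 is 91%, with an exact 95% interval of roughly 59% to nearly 100%. More samples would narrow that range, but chance selection would already be a poor explanation for your success.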